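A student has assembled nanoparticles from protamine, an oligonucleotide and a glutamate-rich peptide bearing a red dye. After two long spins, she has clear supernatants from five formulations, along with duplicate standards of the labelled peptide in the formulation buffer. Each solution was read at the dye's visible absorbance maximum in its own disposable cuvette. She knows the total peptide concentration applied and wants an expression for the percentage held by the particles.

Begin with the mass balance. Applied peptide, at concentration T, is either bound or free, so the bound fraction is 1 − F/T, where F is the supernatant concentration.

By the Beer–Lambert law, the standards give A = b + kC, where b is the background and k is the slope. Protamine and the oligonucleotide do not absorb visible light. Provided that the dye responds alike in standards and supernatants, F = (A − b)/k.

That shared slope can fail in reversed-phase HPLC. There, some acidic peptide can stay in the instrument until the next injection, particularly when protamine is lacking. If standards alone deliver a fraction r of their peptide, the slope becomes rk and the estimate becomes F/r, so loading comes out too low. Adding equal protamine to standards and separated supernatants addresses that loss.

Here, however, each solution was read in its own cuvette. No column or injector could hold peptide back or pass it on, so no protamine addition is needed. Fit the ordinary line, confirm that the samples lie within its range, and calculate:

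Loading (%) = 100 × [1 − (A − b)/(kT)].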